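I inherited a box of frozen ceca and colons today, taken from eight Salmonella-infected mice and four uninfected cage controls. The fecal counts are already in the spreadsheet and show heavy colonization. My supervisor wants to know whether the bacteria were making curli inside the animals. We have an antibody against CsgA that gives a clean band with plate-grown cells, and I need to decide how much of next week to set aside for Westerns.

I need over three days for preparation alone. Our plate protocol uses formic acid once, but tissue curli can survive that and stay in the well, making positive mice look negative. I'll disperse each washed, SDS-insoluble pellet in 90% formic acid in the hood, freeze at −80°C for an hour and lyophilize for 24 hours, three times altogether. Then I'll transfer with the wells attached and look for CsgA monomer and dimer. Three rounds aren't proven complete, so signal only in the well, absent from controls, means more treatment before scoring.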